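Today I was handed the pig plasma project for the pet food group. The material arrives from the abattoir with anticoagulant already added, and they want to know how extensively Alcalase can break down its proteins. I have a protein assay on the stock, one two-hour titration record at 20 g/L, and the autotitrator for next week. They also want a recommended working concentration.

The natural first move is to dilute until the degree of hydrolysis (DH) levels off and call that the ceiling. But I dose enzyme by protein, so every dilution carries the same salts and anticoagulant per unit of enzyme. My plateau could itself be suppressed. In citrated bovine plasma, small solutes can cost about a third of measured DH even at 5 g/L. I cannot assume that figure for pigs, so I need a paired check.

I will reserve some plasma and dialyse the rest cold in 14 kDa tubing, renewing the distilled water until it holds near 1 µS/cm. The concentration will shift, so I must measure protein again before calculating dilutions or doses. Then I will digest both stocks at 5 and 20 g/L.

My DH is 100 times the milliequivalents of base, divided by protein grams, amino group dissociation and peptide bond content in meq/g. If dialysis erases a trend, I will not blame protein concentration. If production keeps untreated plasma, my recommendation must come from those runs.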